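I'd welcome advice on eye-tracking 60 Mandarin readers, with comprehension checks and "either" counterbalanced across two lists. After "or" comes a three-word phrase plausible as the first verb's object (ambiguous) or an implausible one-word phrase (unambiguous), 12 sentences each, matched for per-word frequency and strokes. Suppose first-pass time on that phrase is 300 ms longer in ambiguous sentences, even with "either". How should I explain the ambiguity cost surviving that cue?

It looks as though readers try the object reading despite "either", but you are comparing three words with one. First-pass time sums the fixations in a region before the eyes leave it, and two extra words could easily add one or two fixations of roughly 200–250 ms each. Matching frequency and strokes per word leaves that difference intact. Length alone could therefore produce your 300 ms, with or without the cue, so you have no demonstrated ambiguity cost to explain. Rewrite the phrases to match in word and character count. With the existing materials, compare each phrase with and without "either", and test whether the cue helps ambiguous sentences more, especially at the disambiguating verb.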